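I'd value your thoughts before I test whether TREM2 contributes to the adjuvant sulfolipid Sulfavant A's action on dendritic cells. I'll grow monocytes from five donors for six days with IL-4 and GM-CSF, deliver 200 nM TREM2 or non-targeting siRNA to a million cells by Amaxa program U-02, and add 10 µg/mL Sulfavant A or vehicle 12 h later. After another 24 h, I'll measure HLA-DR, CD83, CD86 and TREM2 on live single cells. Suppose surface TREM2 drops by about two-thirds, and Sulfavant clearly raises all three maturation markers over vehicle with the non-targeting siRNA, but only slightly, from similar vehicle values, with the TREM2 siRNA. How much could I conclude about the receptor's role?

My first thought is that dendritic cells respond to damage and foreign RNA, so electroporating 200 nM siRNA could mature them before the Sulfavant arrives. To explain this result, though, the procedure would have to push the TREM2 group close to its ceiling, or leave it unresponsive, while sparing the control group. Both receive the same pulse and RNA dose, their vehicle values are similar, and the non-targeting cells still respond clearly. Any shared activation has therefore left room for a response and does not explain its loss.

Next I wonder whether the TREM2 siRNA could impair maturation generally, through an unintended target or poorer cell health. Gating on live cells and finding similar baseline markers argue against gross toxicity. A sequence-specific effect is not excluded by a non-targeting control, but it would have to suppress most of the induction of all three markers. I find that less likely than an effect of the receptor whose depletion has actually been measured. A second, independent siRNA would test it, and a preserved response to an unrelated stimulus such as LPS would show that the cells can still mature.

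The small remaining response does not trouble me. About a third of the surface TREM2 is left, either across the population or on poorly transfected cells, and that could readily account for it. It neither demonstrates nor excludes a second receptor, and because signalling need not scale with receptor number, I would not turn the reduction into a percentage of TREM2 dependence.

I would conclude that TREM2 contributes substantially to Sulfavant A's induction of HLA-DR, CD83 and CD86, and is needed for the full response in these monocyte-derived cells at this dose and time. Your design supports that claim. It does not by itself show that Sulfavant binds TREM2 directly, that TREM2 is its only receptor, or that TREM2 accounts for its adjuvant activity in vivo.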